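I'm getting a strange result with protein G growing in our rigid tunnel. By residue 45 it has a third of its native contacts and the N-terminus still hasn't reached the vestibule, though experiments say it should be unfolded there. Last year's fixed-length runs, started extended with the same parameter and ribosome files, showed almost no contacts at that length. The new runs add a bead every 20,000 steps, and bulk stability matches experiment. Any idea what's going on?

Most likely your growth protocol is jamming the chain near the peptidyl transferase center. If beads arrive faster than the chain diffuses away, it can crumple, and the Gō potential rewards the resulting contacts. Your fixed-length and bulk controls argue against the parameters.

To check, run an extended 45-residue chain through the new code with growth off, and also continue a compact snapshot without growth for a few million steps. If the extended chain stays open, growth is responsible. If the compact one then escapes, try ten times longer between additions. The safe interval probably depends on friction and tunnel shape, so compare mean Q at each length over about 30 runs, and use the shortest interval that agrees with one ten times longer.

If it stays stuck, find where the N-terminus stopped advancing, and look for a side pocket, beads inside the wall or energy spikes at insertion. Start with five to ten residues aligned along the tunnel, and advance the chain gradually by one bond length before each addition, then transfer the tether and minimize.

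If the extended chain also gains contacts, suspect bookkeeping. Check that old tethers are released, new beads get excluded volume, and beads not yet added are left out of both the forces and Q.

Rerun once the N-terminal position and Q match last year's values. If jamming persists, pull the N-terminus with a few piconewtons until it clears the constriction, or use fixed lengths if you only need equilibrium behavior.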